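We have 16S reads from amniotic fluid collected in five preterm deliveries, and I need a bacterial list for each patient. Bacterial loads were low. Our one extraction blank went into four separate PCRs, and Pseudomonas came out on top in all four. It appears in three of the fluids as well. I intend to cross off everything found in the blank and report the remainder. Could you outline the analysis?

Crossing off would leave false positives. Most reagent species supply at most about one template per reaction, so even four blank PCRs can miss one that reaches a patient's tube.

Pseudomonas gives you a steadier reference. In each of those three fluids, divide every taxon's reads by that fluid's Pseudomonas reads. Accept ratios above 1 and discard ratios below 0.2. Label intermediate taxa as likely, provided all four blank reactions lack them.

For the other two fluids, set up replicate PCRs from the extracts, and believe only taxa that repeat and are not attributable to the controls.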